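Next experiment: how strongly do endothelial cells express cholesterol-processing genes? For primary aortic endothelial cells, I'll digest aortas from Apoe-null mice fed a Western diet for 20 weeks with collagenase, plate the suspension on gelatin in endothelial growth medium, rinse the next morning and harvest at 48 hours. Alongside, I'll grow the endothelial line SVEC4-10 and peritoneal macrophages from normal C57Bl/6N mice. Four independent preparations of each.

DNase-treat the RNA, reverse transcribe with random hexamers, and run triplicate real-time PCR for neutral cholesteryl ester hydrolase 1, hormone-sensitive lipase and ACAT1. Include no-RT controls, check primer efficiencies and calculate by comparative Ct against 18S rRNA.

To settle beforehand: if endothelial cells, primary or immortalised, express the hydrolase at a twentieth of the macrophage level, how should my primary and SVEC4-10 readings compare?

Let's set the macrophage hydrolase level at 1. Pure endothelial cells of either kind should then read 0.05, so we need to ask what is actually in each dish.

After 20 weeks of Western diet, an Apoe-null aorta carries extensive plaques rich in macrophages and foam cells. Collagenase releases these along with endothelial cells, smooth muscle cells and fibroblasts. We have no endothelial selection step. Macrophages attach well, survive a morning rinse and will still be present after 48 hours in endothelial medium.

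How many would matter? If they express the hydrolase at about the peritoneal level, they need supply only about 5% of the RNA to double our reading. At 20%, we get 0.2 × 1 plus 0.8 × 0.05, or 0.24, nearly five times the true endothelial value. Plaque macrophages may differ from peritoneal ones, and other vessel cells will contribute too, so these figures are rough. Still, a macrophage share of 10 to 30% is quite plausible here. Our no-RT controls and efficiency checks would look fine, because the transcripts are real, and 18S counts RNA from every cell type.

We might also wonder whether a fast-growing line has enough extra ribosomal RNA to distort the comparison. That could shift it modestly, but it is probably secondary to contamination by cells with twentyfold higher expression.

So we should expect SVEC4-10 to read near 0.05 and the primary cultures to read severalfold higher, roughly 0.15 to 0.35, even though the endothelial cells themselves express the same amount. To measure them properly, we should sort CD31-positive, CD45-negative cells before extracting RNA, and check Ptprc and Adgre1 for leukocyte and macrophage carryover, Cdh5 for endothelium and Myh11 for smooth muscle. The hormone-sensitive lipase and ACAT1 readings need the same purification before we can call them endothelial.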